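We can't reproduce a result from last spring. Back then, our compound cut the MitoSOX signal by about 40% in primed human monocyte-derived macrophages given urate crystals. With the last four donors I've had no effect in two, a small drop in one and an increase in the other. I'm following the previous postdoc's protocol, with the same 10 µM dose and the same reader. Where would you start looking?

I'd start with the compound stock, especially if it's the one from last spring. DMSO stocks absorb water, and compounds can degrade or precipitate with repeated thawing. Make a fresh solution from powder, and check the old one by LC-MS if you can.

Next, compare your raw values with the postdoc's. Do the crystals still raise MitoSOX as far above primed cells as they did? If that window has shrunk, your four results could just be noise. Crystal batches vary in potency and MitoSOX oxidizes in solution, so use fresh dye and the original crystals if any remain, resuspending before each addition. Ask the postdoc about serum lot, M-CSF versus GM-CSF and any unwritten timing details.

Donor variation comes third. Check how many donors went into the original 40%, because an estimate from two or three could easily be too high.

To separate these, run old and fresh compound at 3, 10 and 30 µM against matched DMSO on the same donors, with an antimycin A positive control, and measure LDH and IL-1β alongside. If only fresh compound works, it was the stock. If antimycin works but crystals don't, fix the stimulation. If neither registers, move to flow with a viability gate. If the controls behave and fresh compound does nothing consistent across about six donors, the original effect was probably overestimated.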